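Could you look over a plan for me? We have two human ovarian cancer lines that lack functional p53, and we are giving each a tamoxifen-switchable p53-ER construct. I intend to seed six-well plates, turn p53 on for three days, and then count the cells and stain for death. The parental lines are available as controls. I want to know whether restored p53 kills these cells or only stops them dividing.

Add a Matrigel arm, because plates alone could make a lethal response look like pure arrest. In Kras-driven mouse lung tumor lines, restored p53 slows growth on plastic and in Matrigel, but apoptosis is detected at 72 hours only in the gel. Results differ between labs, and the pattern is not established for human or ovarian cells, so treat it as something to check for.

1. Embed each line in a 3:2 mixture of Matrigel and DMEM/F12, and seed the same cells on plastic.
2. Add 100 nM 4-hydroxytamoxifen or vehicle. Treat the parental lines in both formats too. If they die, resolve the drug toxicity before continuing.
3. At 72 hours, stain with calcein AM and ethidium homodimer. Divide dead cells by total cells, and compare treated with vehicle within each format.
4. Confirm that the death is apoptosis. One workable method is to fix parallel gels for an hour in 2% paraformaldehyde and an hour in 1% glutaraldehyde, then stain overnight for cleaved caspase-3 at 1:200.
5. At 24, 48 and 72 hours, score caspase-positive cells against vehicle in gels, in washed monolayers, and in monolayers pooled with all their floating cells. Save the cells from every medium change. This tests whether lost cells explain any gap.
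6. If apoptosis rises nowhere, verify p21 induction and try the stain on cells known to be apoptotic.

Any later claim about tumors will need confirmation in tumors, since the gel does not always predict their behavior.

Let step 5 choose your routine assay. If washed monolayers match the rise in the gels, stay with your plates. If they match only with floating cells included, always count those cells. If a gap remains, keep both formats.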